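An RNA biologist would naturally assume that sites with similar neighbouring sequences report methylation equally well. Yet the modification m1A, detected through the copying failures it causes, can give very different signals at equally methylated sites, possibly because of folding. A scale established on one subject ascribes that subject's response to every other.

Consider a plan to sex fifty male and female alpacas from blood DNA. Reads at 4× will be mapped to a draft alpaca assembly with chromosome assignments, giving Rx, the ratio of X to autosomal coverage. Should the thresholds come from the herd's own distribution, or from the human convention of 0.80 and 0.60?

The convention presumes that two X chromosomes yield the same signal in either species, much as two RNA sites were presumed equally detectable. If alpacas read low, females could go uncalled. This is only a suspicion, but it happens in sheep on Oar_v4.0, possibly through incomplete assembly: even well-covered females average about 0.74 and males 0.42.

Use the herd's distribution. Methylation varies continuously and needs outside calibration, whereas X dosage ordinarily has two states that can reveal their own positions. Confirm two clusters about twofold apart, set two cutoffs in the gap, and require the whole confidence interval to clear one. Sheep start at above 0.65 for XX and below 0.50 for XY; derive the alpaca pair afresh and check it against recorded sexes.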